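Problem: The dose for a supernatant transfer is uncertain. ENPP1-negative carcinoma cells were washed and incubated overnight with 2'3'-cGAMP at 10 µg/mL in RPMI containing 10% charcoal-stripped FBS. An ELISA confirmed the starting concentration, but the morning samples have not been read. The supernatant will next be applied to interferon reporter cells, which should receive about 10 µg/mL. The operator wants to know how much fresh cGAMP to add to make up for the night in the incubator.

The serum is charcoal-stripped, and such serum can lack the cGAMP-hydrolyzing activity of ordinary FBS. With no ENPP1 coming from the cells either, expect close to 10 µg/mL to remain, and plan on little or no top-up. Replacing the whole dose would nearly double the reporters' exposure.

The evidence covers only one commercial product, so read the morning sample before transfer, diluting it exactly as you did the starting sample. The mass to add is (target concentration − measured concentration) × volume. If the shortfall is large, test the serum lot overnight without cells.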